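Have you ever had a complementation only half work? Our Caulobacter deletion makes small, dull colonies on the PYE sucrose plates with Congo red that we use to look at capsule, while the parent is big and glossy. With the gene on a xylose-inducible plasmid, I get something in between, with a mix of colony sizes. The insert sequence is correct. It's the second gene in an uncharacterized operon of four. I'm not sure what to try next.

Partial complementation is common. Mixed sizes make me suspect plasmid loss or uneven expression first, followed by polarity on the downstream genes.

1. Restreak large and small colonies with antibiotic and xylose in the scoring plates, alongside parent and mutant carrying empty vector. If sizes breed true, suspect suppressors or altered plasmids and test fresh transformants.
2. Compare colony counts, size and gloss with and without Congo red. It can inhibit envelope mutants, so rescue might reflect restored dye tolerance. Check capsule independently by density centrifugation.
3. Try 0, 0.003, 0.03 and 0.3% xylose, since both too little and too much expression can spoil rescue. Caulobacter consumes xylose, so keep plates uncrowded.
4. If rescue is uniform but partial, compare gene two alone with genes two through four. Better rescue by the longer construct indicates polarity, so check that your deletion is in frame.

Failing that, restore the gene at its native locus. A persisting defect points to a second mutation.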